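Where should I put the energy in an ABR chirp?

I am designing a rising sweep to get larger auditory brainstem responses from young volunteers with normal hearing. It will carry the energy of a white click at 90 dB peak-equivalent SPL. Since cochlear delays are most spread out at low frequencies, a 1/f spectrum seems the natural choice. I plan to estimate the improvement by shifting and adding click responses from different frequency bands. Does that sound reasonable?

Your estimate would overstate the improvement, because shifting a waveform preserves its size. With a real 1/f chirp at this level, the higher bands get smaller than with a matched click, by up to about a third at the base. Most likely the loud low frequencies stimulate the base as well, and the sweep separates that input in time from the high-frequency input, although adaptation or suppression could contribute.

Nor does the tilt improve the percentage gain below 0.5 kHz, which is around 40% for either spectrum. A white chirp barely changes the higher bands, so its wave V benefit is much greater.

To test a tilt, record chirps and equal-energy clicks with both spectra in the same people, in quiet and in spectrally matched noise highpassed at 2 kHz (80 dB SPL before filtering). Quiet minus masked gives the basal response. I would change my mind about your chirp if that response were no smaller than its click's and the benefit in quiet equalled white's. Short of that, build it white.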